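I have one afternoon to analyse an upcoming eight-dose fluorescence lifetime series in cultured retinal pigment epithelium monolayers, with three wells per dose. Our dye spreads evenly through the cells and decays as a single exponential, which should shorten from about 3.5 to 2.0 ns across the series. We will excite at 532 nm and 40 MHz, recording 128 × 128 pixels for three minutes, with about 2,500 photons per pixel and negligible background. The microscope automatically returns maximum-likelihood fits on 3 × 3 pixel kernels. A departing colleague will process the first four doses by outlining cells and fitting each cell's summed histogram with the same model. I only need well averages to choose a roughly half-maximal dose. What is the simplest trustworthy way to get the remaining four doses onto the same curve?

The easy route is to average the microscope's fits. Since the analysis method would change halfway along the series, any offset between methods could masquerade as a dose effect, so the issue is whether an appreciable offset can arise.

Low photon counts can bias local fits, but each kernel holds about 9 × 2,500 = 22,500 photons. The ideal relative uncertainty is 1/√22,500 = 1/150, or about 0.7%, and maximum-likelihood bias is smaller still. Both are tiny beside the expected change of 3.5 − 2.0 = 1.5 ns.

Summed histograms weight bright pixels more heavily, whereas a map average weights pixels equally. That would matter with uneven labelling or mixed lifetimes, but this dye is evenly distributed and decays as a single exponential, so both methods estimate the same quantity.

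Pigment epithelium can contain melanin and lipofuscin that emit under 532 nm excitation, but the negligible background excludes a meaningful contribution here. A monolayer also leaves little empty area for outlining to remove.

Incomplete decay is no obstacle, because pulses arrive every 1/(40 MHz) = 25 ns, about seven times the longest lifetime (25/3.5 ≈ 7). Pile-up is also slight: 128 × 128 × 2,500 photons over 180 seconds is about 228,000 per second, and 228,000/40,000,000 is under 0.6% of pulses. Neighbouring kernels may share photons, but that does not shift their mean, and the replicates are wells.

The automatic fits are therefore sufficient. Average them over the monolayer in each well, plot the three well means per dose alongside the colleague's well averages, and fit one curve through all eight doses. There is no need to outline cells or refit histograms. With high confidence, any difference between the methods will be too small to affect the choice of a roughly half-maximal dose.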